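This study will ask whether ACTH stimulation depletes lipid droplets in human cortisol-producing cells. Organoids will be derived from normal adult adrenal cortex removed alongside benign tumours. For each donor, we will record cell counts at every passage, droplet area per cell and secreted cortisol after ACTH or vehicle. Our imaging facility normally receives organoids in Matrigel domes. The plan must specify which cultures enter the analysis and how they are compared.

**Eligible cultures.** We will analyse organoids self-assembled in matrix-free suspension. Domes probably impede aggregation of these weakly proliferative cells, which grow adherently when embedded and are mostly lost at passaging.

Plates with 24 wells will receive 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes. About 30,000 cells will be seeded per well in organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10 at 200, 500, 50, 50, 25 and 100 ng/mL respectively. Aggregates will be retained at feeds every three days.

**Timing.** Expansion, defined as cells recovered divided by cells seeded, will determine splits. Treatment will occur by passage three, after which growth declines markedly.

**Comparison.** After confirming predominant NR5A1 and CYP11B1 staining and a cortisol response, we will calculate the ACTH-to-vehicle ratio of droplet area, treating each donor as one replicate.

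**Limits.** Conclusions will apply to fasciculata-like cells. Support for suspension comes from one laboratory, so spare cells will be embedded to check recovery after passaging.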